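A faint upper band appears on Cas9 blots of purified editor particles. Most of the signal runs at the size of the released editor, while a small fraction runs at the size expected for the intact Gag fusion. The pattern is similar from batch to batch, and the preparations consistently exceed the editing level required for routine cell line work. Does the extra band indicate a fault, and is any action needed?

No, this doesn't indicate a fault, and you can keep using the preparations as they are. A faint band at that size is almost certainly Gag-editor fusion that the viral protease hasn't cut. Processing is rarely complete, and preparations usually contain some immature particles, so a little residual fusion is expected even in very good material.

What matters is that most of the editor is released, the pattern is reproducible and the particles exceed your editing requirement. The uncleaved fraction probably contributes little activity, but recovering it would add only slightly to the free editor you already have. I wouldn't change the linker or plasmid ratio to chase it, since either could cost you loading or yield. Further purification is also unlikely to remove it, because the fusion is inside the particles.

Your editing assay remains the best basis for accepting a batch. If you already blot routinely, keep an unsaturated image and a few single-use aliquots of a good preparation at −80 °C for comparison. Exposure matters here, because once the main band saturates, the upper band keeps darkening and looks like a larger share than it is.

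The band would only deserve attention if its share rose clearly while editing at a nonsaturating dose fell. In that case, run the batch beside your reference and probe for p30 as well. More unprocessed Gag would suggest a general maturation problem, and the first things to check would be the Gag-Pol plasmid stock and its proportion in the transfection, since it supplies the protease.

For your batch records, it is enough to describe the present pattern as predominantly released editor with a minor band consistent with uncleaved Gag fusion.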